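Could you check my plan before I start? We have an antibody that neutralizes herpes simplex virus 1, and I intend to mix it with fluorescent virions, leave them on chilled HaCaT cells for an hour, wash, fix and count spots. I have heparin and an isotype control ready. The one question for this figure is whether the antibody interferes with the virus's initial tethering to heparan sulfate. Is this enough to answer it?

Yes, run it as planned. Ice misleads when unchanged counts are taken to clear attachment as a whole, because an inhibitor can spare cold tethering yet weaken firmer binding at 37°C. That claim would need a warm binding arm with penetration scored separately. You are asking only about initial tethering, which is what cold binding reports. Confirm that heparin lowers the signal, then compare particles per cell between antibody and isotype. A drop indicates impaired tethering. If the counts match, report that the antibody did not reduce initial tethering on ice.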